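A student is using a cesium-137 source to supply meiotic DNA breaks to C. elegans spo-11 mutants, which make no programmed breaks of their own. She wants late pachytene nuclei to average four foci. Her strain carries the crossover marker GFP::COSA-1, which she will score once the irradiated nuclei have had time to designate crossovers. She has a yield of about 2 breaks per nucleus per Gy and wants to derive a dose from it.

The derivation depends on what produces a focus. Break yields mislead when the target is a RAD-51 count. An hour after irradiation, wild-type mid-pachytene nuclei gain only about 0.7 RAD-51 foci per Gy, a third of the prediction, so those doses must come from direct counts.

This student is counting crossover sites. The standard yield was itself inferred from crossover markers at low doses, so she can use it as usual.

1. A dose of D Gy gives about 2D breaks per nucleus.
2. Six chromosome pairs of roughly similar size share them, so each averages D/3.
3. Breaks fall approximately at random, so the chance that a pair receives at least one is 1 − exp(−D/3).
4. Such a pair normally forms one COSA-1 focus, because interference suppresses further crossovers. The mean count is therefore 6 × [1 − exp(−D/3)].
5. Setting this equal to four gives D = 3 × ln 3, or about 3.3 Gy.

She should go ahead with 3.3 Gy, with no threefold correction. Laboratories do not all find the same yield, so she should check the mean in her first batch.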